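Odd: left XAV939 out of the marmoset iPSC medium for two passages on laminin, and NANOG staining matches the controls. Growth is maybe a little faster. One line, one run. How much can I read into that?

You can read it as a promising hint that this line doesn't need XAV939 in the short term. It's plausible, since the need for Wnt inhibition varies with line and medium, but two passages can miss a slow drift.

NANOG alone is also a forgiving readout, because it persists as cells begin primitive streak differentiation, which is just what extra Wnt activity would encourage. The faster growth could be relief from tankyrase inhibition, a response to Wnt or simply uneven seeding, so I wouldn't give it much weight yet.

The quickest useful check is to costain spare wells for brachyury and SOX2, looking especially at colony edges, and run qPCR for AXIN2, TBXT and MIXL1. If all match the controls, the inhibitor probably had little Wnt signaling to suppress. Higher AXIN2 alone means keep watching, while brachyury-positive patches with fading SOX2 mean it was doing a job. In that case, try half the dose.

Meanwhile, carry both conditions to ten passages, seeding equal numbers and counting at each split, and repeat from a fresh thaw and in a second line. If markers, three-germ-layer differentiation and karyotype hold, I'd drop it for those lines. Keep it in your main stocks until then, and expect to retitrate CHIR in any differentiations that use it.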